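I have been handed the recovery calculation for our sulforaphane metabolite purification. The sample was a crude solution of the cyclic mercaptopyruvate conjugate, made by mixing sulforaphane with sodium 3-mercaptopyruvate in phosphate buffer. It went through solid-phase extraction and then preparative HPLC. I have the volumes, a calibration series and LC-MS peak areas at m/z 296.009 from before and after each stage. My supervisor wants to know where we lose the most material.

A quick ratio would overstate recovery if more product were forming during purification. That can happen with biological samples derived from the cysteine conjugate, where a 4-amino analogue, one dalton lighter and still holding the cysteine nitrogen, converts spontaneously to the hydroxy form. With feces, I would look for that precursor in fresh crude extract first.

This batch, though, was made directly from mercaptopyruvate in phosphate buffer. There was no cysteine nitrogen to retain, so there is no amino precursor to top up the product. I can do the usual calculation.

I will convert each area to concentration, checking that it lies within the calibration range and that buffer salts are not suppressing the crude sample's signal. Multiplying by dilution factor and total volume gives the amount at each stage. Percentage recovery is 100 times the amount collected divided by the amount loaded, allowing for aliquots removed. I will report both stage recoveries and the overall figure, and point my supervisor to the stage with the larger loss.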